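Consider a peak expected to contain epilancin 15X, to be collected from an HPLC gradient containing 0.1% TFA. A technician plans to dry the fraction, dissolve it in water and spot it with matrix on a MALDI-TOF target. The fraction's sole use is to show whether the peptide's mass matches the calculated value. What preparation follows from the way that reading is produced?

Drying and adding water falls short when MICs are wanted, because TFA-purified epilancin then looks much weaker. That calls for at least three lyophilizations from 2 mM HCl. Here, though, the reading arises differently. The laser releases peptide ions, mostly protonated and free of their counterions. Their flight times give mass-to-charge ratios, and those give the peptide's mass. No step depends on antibacterial potency, and this fraction will never enter a growth assay. Exchange would therefore add days without changing the answer. Dissolve the dried fraction in water and spot it as planned.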